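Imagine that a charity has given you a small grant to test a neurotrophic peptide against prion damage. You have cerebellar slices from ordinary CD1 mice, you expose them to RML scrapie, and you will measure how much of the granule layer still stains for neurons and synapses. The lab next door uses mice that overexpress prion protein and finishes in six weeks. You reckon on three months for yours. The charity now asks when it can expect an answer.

Tell them about six months of culture, plus analysis. Why so long? Putting wild-type tissue in a dish does little to hurry this disease. Prions build up about as fast as in the mouse, levelling off around week eleven, and the neurons hold on for roughly two months more. Stop at three months and even a perfect drug would look like vehicle.

So take your calendar from neuronal loss in animals of the same genotype and prion strain. For CD1 and RML, harvest every 28 days through day 168. Save most of your slices for days 140 and 168, and name day 168 as the primary comparison. Good cultures will get there, but prepare a backup batch, and budget 72 mL of dosed medium per insert before overage.

At the end, ask first whether untreated infected slices have less Rbfox3 and Syn1 area than mocks of the same age. If they don't, you cannot judge the peptide. These dates have little evidence behind them, so use your earlier harvests to check them.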